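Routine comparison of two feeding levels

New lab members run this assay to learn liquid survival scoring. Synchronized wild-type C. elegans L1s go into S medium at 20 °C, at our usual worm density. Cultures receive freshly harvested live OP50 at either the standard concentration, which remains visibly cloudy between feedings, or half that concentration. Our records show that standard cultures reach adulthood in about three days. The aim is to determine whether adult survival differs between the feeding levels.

Use both concentrations from L1 as written. Halving food can cause dauer arrest when the bacteria have been heat-killed, probably because heating depletes nutrients. This assay uses ample live OP50, for which a twofold reduction is well within the range that supports development. No preliminary dilution series or delayed diet switch is needed.

1. Prepare both suspensions from one harvest, so that concentration is the only difference in the food.
2. Distribute larvae randomly and equally among replicate flasks, because crowding changes the supply per worm.
3. Replenish food on a common schedule to maintain the intended contrast.
4. Make the routine stage check around day three and record adulthood as day zero, so that small timing differences do not count as longevity.
5. Separate adults from offspring in the same way in every flask, since progeny would inflate the counts.
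6. Score coded cultures every two days and censor lost worms, so that expectations and handling do not bias the deaths recorded.
7. Compare survival curves across independent repeats, because individual cultures vary.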